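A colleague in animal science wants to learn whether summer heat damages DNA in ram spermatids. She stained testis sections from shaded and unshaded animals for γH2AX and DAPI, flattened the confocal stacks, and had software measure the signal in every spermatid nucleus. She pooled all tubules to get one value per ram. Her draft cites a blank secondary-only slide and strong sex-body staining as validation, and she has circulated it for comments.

**Review.** The draft needs evidence that the measured signal is nuclear. In mice, γH2AX antibodies are suspected of binding the acrosome, which is pressed against the nucleus. Support is slight, and some laboratories see nothing of the kind in round spermatids, so she must look in her own material. If it occurs, differences in staging or acrosome shape could mimic or hide a heat effect. A secondary-only slide lacks the very antibody in question, and sex-body staining says nothing about what else it binds.

The priority is a co-stain with γH2AX, DAPI and about 5 µg/mL peanut agglutinin. She should exclude bleed-through with spectrally distant fluorophores, sequential scans and singly stained slides. Optical sections about 0.3 µm apart, viewed individually and orthogonally, should replace the flattened images, which superimpose the two structures.

She should then go through normal ram testis stage by stage. Only where γH2AX tracks the acrosomal granule, cap or ridge should she remove the acrosome from the DAPI region, expanding it by the measured blur, which is greater in depth. Other stages keep their full nuclei.

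A positive round spermatid needs a focus in the retained region. Twice nucleoplasmic background over two planes is a provisional cutoff, to be tuned on untreated and irradiated tissue. Cells with unresolvable signals are unscorable. In elongating cells she should take the region's mean intensity minus background. These cells form authentic γH2AX while remodeling chromatin, so step-matched comparisons must replace pooling.

Any masking needs local validation. She should show each ram's result with no mask, the chosen mask and a broader one, and list lost volume and unscorable cells for both groups. A difference seen only without masking may be acrosomal. Whichever region she uses, a surviving difference needs support from an independent γH2AX antibody and a break assay such as TUNEL.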